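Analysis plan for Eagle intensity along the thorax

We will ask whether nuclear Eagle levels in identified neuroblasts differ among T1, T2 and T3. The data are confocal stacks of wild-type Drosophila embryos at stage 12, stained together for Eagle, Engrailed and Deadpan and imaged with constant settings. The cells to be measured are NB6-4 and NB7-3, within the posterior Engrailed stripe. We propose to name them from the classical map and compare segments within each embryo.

Both target cells express Engrailed, which separates them from the Eagle-positive cells whose thoracic identities are easily confused. That confusion concerns row three, where a fifth Eagle-positive neuroblast, tentatively NB3-4, occupies the expected place of NB3-3. Msh staining would be needed to tell those neighbours apart, and a total count would have to allow for both. Neither expresses Engrailed, so neither can enter our sample. The existing stain and classical assignments will therefore be used.

1. We will select nuclei positive for Eagle, Engrailed and Deadpan in each hemisegment.
2. We will name the more lateral, row six cell NB6-4 and the row seven cell NB7-3, recording unresolved nuclei as missing.
3. We will measure mean nuclear Eagle intensity, subtract local background and average the left and right values for each cell type.
4. We will compare T1, T2 and T3 separately for each cell type, treating embryo as a blocking factor.

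Staging will be confirmed from morphology, since both thoracic cells are lost at around stages 13 to 15.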